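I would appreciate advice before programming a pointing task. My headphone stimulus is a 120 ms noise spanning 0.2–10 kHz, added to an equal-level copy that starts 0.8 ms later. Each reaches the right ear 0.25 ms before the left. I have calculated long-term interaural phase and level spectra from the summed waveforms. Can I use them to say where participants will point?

Yes, the ordinary spectral analysis will work. It becomes misleading when a noise and its copy carry opposite interaural time differences. Each ear then gets a different comb filter, creating level differences, and momentary timing swings between the two sides as envelopes rise and fall.

Both of your sounds favor the right by 0.25 ms. The entire left waveform is therefore just the right waveform delayed. The notches coincide in the two ears, and there are no competing directions for envelope weighting to choose between.

Go ahead with your spectra. Confirm that the level difference is essentially zero, skipping the deep notches where estimates are unstable. Unwrap the interaural phase from about 0.2 to 1.5 kHz and divide by 2πf. You should recover 0.25 ms throughout, and the interaural cross-correlation should peak at that delay too.

Predict a single image on the right. The copy will color its timbre. If you need a pointing angle, calibrate each participant with a single noise carrying the same time difference.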